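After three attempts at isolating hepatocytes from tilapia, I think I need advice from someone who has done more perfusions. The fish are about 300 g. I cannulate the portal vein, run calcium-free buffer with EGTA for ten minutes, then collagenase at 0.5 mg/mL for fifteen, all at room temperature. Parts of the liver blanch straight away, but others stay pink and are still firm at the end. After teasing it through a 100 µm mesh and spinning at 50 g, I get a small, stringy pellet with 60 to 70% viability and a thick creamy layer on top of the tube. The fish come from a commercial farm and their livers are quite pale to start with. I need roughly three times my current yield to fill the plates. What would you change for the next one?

I'd fix the uneven perfusion first, because those pink, firm regions never saw collagenase and probably hold your missing yield. Most likely the cannula is too deep and feeds only one branch, so tie it just inside the vein. Clots and bubbles come next: add about 10 U/mL heparin to the first buffer, cannulate promptly, use a bubble trap and open the heart for outflow. If pulling back clears the patches, it was placement. Wait for even blanching before starting collagenase.

Make sure the enzyme buffer contains 2 to 5 mM calcium, warm it to about 28 °C, and perfuse until the liver is soft, often 20 to 30 minutes. Go to 1 mg/mL only if blanched tissue stays firm.

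The strings are DNA from damaged cells, so disperse gently with 50 to 100 µg/mL DNase I. The cream is fat, common in farmed tilapia, but check it under the microscope because fatty hepatocytes can float. Try 100 g for five minutes, and skip Percoll initially, since it loses those cells. A few weeks on lighter rations should help later preps.

If regions still won't clear, mince them, rinse in EGTA buffer, wash, and shake gently in collagenase for 30 to 45 minutes. Have a second fish ready so you can fill the plates either way.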